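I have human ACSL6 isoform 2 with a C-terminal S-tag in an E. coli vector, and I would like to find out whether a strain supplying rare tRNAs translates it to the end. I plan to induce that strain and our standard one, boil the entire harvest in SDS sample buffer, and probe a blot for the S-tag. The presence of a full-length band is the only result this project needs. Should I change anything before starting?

Your construct is suitable as it is. Tag choice becomes a concern when this enzyme's activity is measured. In E. coli membranes, isoform 2 with a C-terminal S-tag is roughly tenfold less active than with N-terminal hexahistidine, although labs differ on this and it is unsettled whether the position or the tag is at fault. For kinetics, you would start with the N-terminal tag and check it against untagged enzyme.

You are boiling the whole harvest in SDS and looking only for a band, so catalytic activity plays no part in your answer. A C-terminal tag actually helps, because the ribosome makes it last. Chains that stop early will lack it.

1. Confirm from the plasmid sequence that the tag is in frame, with no stop codon ahead of it, and calculate the fusion's expected mass.

2. Grow both strains to a similar density and induce them under the same conditions. Include uninduced and empty-vector cultures to identify unrelated bands.

3. Harvest equal amounts of cells and denature them in sample buffer. Membrane proteins sometimes aggregate on boiling, so if signal stays in the wells, repeat with gentler heating.

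4. Run the samples on SDS-PAGE beside size markers and, if you have one, a known S-tagged protein as a detection control.

5. Transfer the proteins and stain the membrane for total protein to confirm even loading and transfer.

6. Probe for the S-tag and look for an induced band near the predicted mass that is missing from the empty-vector lane. Allow a little leeway, since membrane proteins can migrate anomalously.

Such a band shows that the strain makes the full-length protein, which is all you need to know. There is no reason to reclone or add an activity control, so go ahead with the C-terminal S-tag.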